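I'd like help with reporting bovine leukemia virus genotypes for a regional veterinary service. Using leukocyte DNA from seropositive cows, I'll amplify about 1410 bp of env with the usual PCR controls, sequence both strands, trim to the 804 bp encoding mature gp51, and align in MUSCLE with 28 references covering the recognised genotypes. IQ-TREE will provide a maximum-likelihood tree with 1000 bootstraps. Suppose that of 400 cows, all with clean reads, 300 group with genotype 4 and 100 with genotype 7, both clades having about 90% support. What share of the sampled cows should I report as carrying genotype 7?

Consider what the virus experiences between cow and sequencer. It sits as proviral DNA integrated in leukocyte chromosomes. During transport, the cells may begin expressing viral genes or die, but neither rewrites the provirus. After extraction it is stable DNA, and scattered PCR errors vanish in the consensus read. The sequence you measure is therefore the one the cow carried.

Trimming does discard some informative sites. To change your count, though, it would have to move isolates between genotypes. The gp51 region is a standard basis for BLV typing, and about 90% support for both clades, with all recognised genotypes represented, shows that enough signal remains. Any loss should mainly affect fine branching within genotypes.

A cow could also carry a second genotype below the detection limit of direct sequencing. Clean reads in all 400 argue against common mixed infection, since some mixtures should be balanced enough to give double peaks.

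Report genotype 7 in 25% of the sampled seropositive cows (100 of 400), and genotype 4 in 75%, stating that typing used the 804 bp gp51 consensus sequence.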